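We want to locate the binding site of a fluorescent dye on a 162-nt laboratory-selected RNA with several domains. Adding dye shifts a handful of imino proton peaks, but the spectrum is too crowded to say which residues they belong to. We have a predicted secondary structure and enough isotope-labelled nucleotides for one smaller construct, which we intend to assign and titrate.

Choose that construct by screening unlabelled fragments against the full-length imino spectrum, because a site mapped on a misfolded fragment may be meaningless.

Imino peaks arise from protons protected from water exchange, usually by pairing, and their positions reflect local structure. Under identical conditions, a native fragment should therefore add no peaks and lose only flank signals. Provisionally treat reference peaks retained by any shorter fragment as core.

Cutting a helix frees a strand that can mispair, while cutting further can remove it. Thus folding can fail and then recover. Trim both ends in 10-nt steps, then recombine primers for asymmetric cuts, continuing beyond failures.

One terminal residue can support a distant contact that prediction and probing miss. Thus the acceptable window may be one nucleotide wide. Between neighbours with differing spectra, even two failures, extend the shorter by single nucleotides, then trim its other end.

Label the shortest fragment with all core peaks and no extras, after checking NOESY agreement and dye binding. Evidence that such sensitivity is common is thin, and matching spectra cannot prove identical tertiary structure.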